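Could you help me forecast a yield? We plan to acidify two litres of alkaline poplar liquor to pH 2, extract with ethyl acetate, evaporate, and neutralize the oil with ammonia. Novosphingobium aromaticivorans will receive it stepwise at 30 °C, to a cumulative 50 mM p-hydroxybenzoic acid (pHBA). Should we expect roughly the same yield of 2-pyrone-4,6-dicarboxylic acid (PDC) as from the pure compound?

Your dose is set by one component of the oil, but your base is set by all of them. Whenever a crude mixture is brought to neutrality, each acidic group acquires a counterion, and the cells receive these whether or not the acid is any use to them. Two feeds with equal substrate can therefore differ greatly in salt.

Pure pHBA takes one ammonium per molecule. Poplar oil made your way can take about four, apparently because other acids are extracted with it. You would deliver around 200 mM ammonium before any pH control, twice the level at which this organism starts to struggle. I wouldn't be surprised by a yield of around half or less, when pure substrate would lead you to promise nearly complete conversion. The evidence is thin, though, and organic inhibitors may share the blame.

I would change the workup. Extract twice at pH 5.5 with equal volumes of ethyl acetate, checking recovery from your liquor. Move the pHBA into plain water with repeated small washes, topping up the solvent as it shrinks. Concentrate the water to about 75 mM, neutralize, and measure ammonium per pHBA, which should be close to 1.1. Dilute into medium to 45 mM pHBA with 50 mM glucose, and keep reactor pHBA under 20 mM. If the ratio is well above 1, repurify before feeding.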